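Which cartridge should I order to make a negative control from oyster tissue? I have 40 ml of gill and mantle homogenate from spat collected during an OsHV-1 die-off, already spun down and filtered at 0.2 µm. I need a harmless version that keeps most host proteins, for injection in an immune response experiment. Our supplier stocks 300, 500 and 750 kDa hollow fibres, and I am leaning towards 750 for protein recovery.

Order the 500 kDa one. Whatever the virion's diameter suggests, the 750 can let through some 5% of the virus, and a twentyfold cut in a heavy dose may leave mortality essentially unchanged. Since 500 kDa has had little validation, check your actual batch. Work out genomes per injection from qPCR, then follow susceptible spat injected with permeate, homogenate or clean seawater. Regard any qPCR-positive permeate as infectious until its recipients survive like the seawater group while the homogenate kills. If it fails, refilter or move to 300 kDa.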